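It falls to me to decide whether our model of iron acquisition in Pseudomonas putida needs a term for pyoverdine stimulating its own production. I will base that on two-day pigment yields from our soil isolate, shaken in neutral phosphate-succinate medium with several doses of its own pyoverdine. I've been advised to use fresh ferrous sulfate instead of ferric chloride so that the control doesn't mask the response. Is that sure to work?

No, it isn't certain for our isolate, although it is the right default. It does work in strain GB-1 under these conditions. There, fresh 2 µM FeSO4 keeps synthesis negligible, and adding the strain's pyoverdine raises it sharply. With 2 µM FeCl3, the control is induced and a 10 µM addition registers only as repression. Ferric data alone would lead me to discard a real response from the model.

Since our strain is different, I'll spend two days choosing its baseline. That takes unsupplemented triplicates with no iron, 2 µM fresh FeSO4 or 2 µM FeCl3, read for OD600 and supernatant A400. Should neither salt give good growth with negligible pigment, I'll remake the stocks and titrate iron to the lowest repressing dose.

Added pyoverdine probably also converts Fe(II) to its ferric complex, so I'll write the term as an empirical response without assigning it a mechanism.

I expect the ferrous cultures to grow well and stay nearly colorless. On that result, I'll run 0, 1, 3 and 10 µM pyoverdine with fresh 2 µM FeSO4 and fit the term to net production above the zero-dose cultures.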